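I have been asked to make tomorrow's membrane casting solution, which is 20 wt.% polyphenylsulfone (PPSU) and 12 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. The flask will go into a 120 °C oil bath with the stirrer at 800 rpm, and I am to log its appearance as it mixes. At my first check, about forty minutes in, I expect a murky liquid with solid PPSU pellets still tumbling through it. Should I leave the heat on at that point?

Heat would be the wrong answer if everything had dissolved and the liquid were still cloudy. That haze, in this sort of mixture, calls for chilling to about −16 °C and an unheated return to room temperature once all the hot steps are over. But visible pellets at forty minutes simply mean that the polymer has not dissolved yet, and cold will not dissolve it for me. I will keep stirring at 120 °C for the full 5 hours and make sure the pellets are gone before moving on to degassing.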